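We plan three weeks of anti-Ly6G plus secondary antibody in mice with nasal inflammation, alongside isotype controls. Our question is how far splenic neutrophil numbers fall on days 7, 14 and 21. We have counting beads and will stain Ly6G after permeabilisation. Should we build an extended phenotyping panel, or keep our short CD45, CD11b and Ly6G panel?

Best answer: Masking by injected antibody is the familiar concern, but intracellular staining handles that.

The short panel yields one combined figure, which can understate a change confined to one component. In plants, an overall disease score can likewise obscure a resistance gene that relieves yellowing but leaves leaf curling.

For that to happen through Siglec-F subsets, both must be present in appreciable numbers. They are in the nose, where prolonged treatment can deplete Siglec-F+ cells more reliably than Siglec-F− cells. Reports conflict, so nasal depletion needs checking by subset at each timepoint.

You are asking about spleen, however, where Siglec-F+ neutrophils are too scarce to move the total much. Keep the short panel. Count live, single CD45+ CD11b+ Ly6G+ cells per spleen, and report depletion on each day as 100 × (1 − treated mean / control mean), with a confidence interval.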